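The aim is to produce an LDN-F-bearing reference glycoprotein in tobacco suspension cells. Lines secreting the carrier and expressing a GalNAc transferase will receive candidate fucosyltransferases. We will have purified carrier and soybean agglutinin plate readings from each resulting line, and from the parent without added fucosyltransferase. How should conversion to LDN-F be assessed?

The customary calculation equates percentage loss of lectin binding with percentage conversion, but this counts absent GalNAc as though it were masked by fucose. In transiently expressing wild-type Nicotiana benthamiana leaves, a construct can abolish binding while generating substantial fucosylated terminal GlcNAc. That is a risk to check in our cells, so the plates will only shortlist lines.

Candidates will include Schistosoma mansoni FucTD and FucTE. They give mostly LDN-F on kappa-5 with CeGalNAcT in those leaves, although the outcome here could differ.

For each shortlisted line and the parent, released carrier glycans will be labeled with anthranilic acid. Negative-ion MALDI-TOF spectra will be recorded with and without combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion to help assign equal-mass structures. We will search for a resistant species 203 Da below LDN-F. With core xylose and fucose, the pair falls at m/z 1657 and 1860, and other cores will require recalculated masses.

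Absence of both products will prompt checks of loading and transferase activity. Lines with a substantial lighter peak will be reported as producing mixtures. We will advance a line whose spectra show dominant LDN-F and lack that peak.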